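An extra 34 mass units can appear when a nitro-bearing morphinan, a drug-like molecule, is hydrogenated over palladium in hydrochloric acid. Some product acquires chlorine, although the acid is only meant to dissolve it. Evidence is thin and the mechanism unknown, but the general point is that supporting conditions can do chemistry too.

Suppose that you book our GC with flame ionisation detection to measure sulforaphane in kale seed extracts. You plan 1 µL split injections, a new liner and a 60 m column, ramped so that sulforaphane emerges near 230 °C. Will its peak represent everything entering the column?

Your method relies on sustained heat simply to move a delicate compound. Energy supplied for transport can also create new molecules at the original's expense. Like the acid, the oven has a second effect, so expect an undersized peak and a swollen baseline that you might blame on dirt.

Sulforaphane decomposes inside hot columns to 3-butenyl isothiocyanate, giving a broad hump just before the parent, well away from that product's usual peak. Please hold the oven at 150 °C until sulforaphane has fully eluted, allowing extra time for your long column. Use a 225 °C inlet with a 20:1 split, which should lose under 1%. Because this detector cannot identify a hump, check a pure standard under the same conditions on our GC-MS, following m/z 113 throughout.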